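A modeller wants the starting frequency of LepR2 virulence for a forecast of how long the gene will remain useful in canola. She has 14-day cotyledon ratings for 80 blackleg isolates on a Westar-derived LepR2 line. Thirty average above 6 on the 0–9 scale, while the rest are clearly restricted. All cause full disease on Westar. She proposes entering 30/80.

Begin with what produces a lesion. Its size depends on whether the gene recognises the isolate, how strongly the plant expresses the resulting defence, and how well the inoculum infects.

Full disease on Westar establishes infection. A high rating on the LepR2 line still has two explanations: recognition failed, or recognition occurred but the background responded weakly. Weak expression can add several points, carrying an avirulent isolate past 6.

Thus 30 = V + W, where V counts virulent isolates and W counts poorly restrained avirulent ones. Because the effect differs among isolates, neither a successful control nor a fixed subtraction supplies W.

To separate them, keep the gene and change the background. Rate all thirty on Topas-LepR2 and Topas at 10 and 14 days, setting cutoffs with several avirulent standards and a virulent one. Topas must finish above about 8. Clear restriction on Topas-LepR2 assigns an isolate to W, and disease near the parent's assigns it to V.

The model needs V/80. Until retesting, that sample frequency could lie anywhere from zero to 30/80.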